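Most yeast workers would take the standard dose of guanidine to be a clean way of switching off the chaperone Hsp104. On a cool bench, though, it can prevent colonies from forming, perhaps through sterol metabolism. Deleting Hsp104 permits growth. Sensitivity to a drug is therefore weaker evidence than it seems for dependence on its target.

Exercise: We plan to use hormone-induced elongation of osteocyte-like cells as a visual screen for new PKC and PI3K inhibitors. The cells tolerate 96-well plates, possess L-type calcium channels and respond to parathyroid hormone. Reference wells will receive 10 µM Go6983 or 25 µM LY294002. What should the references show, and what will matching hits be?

Solution: The screen equates a lost response with a disabled enzyme, just as missing colonies might be equated with disabled Hsp104. Both references should block elongation. However, both reportedly affect L-type channels, which may be the real reason. The screen could then collect channel blockers while discarding good kinase inhibitors.

One shared off-target can make two kinases appear necessary, however reproducible the block, healthy the cells or reduced the phosphorylation. Before screening, test an unrelated PKC inhibitor and wortmannin, up to 1 µM. Replenish the latter and confirm that phospho-Akt stays low. Add PMA alone as an activator, and titrate both nifedipine and diltiazem. If cells still elongate while a kinase is demonstrably suppressed, do not use elongation to screen against that kinase.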